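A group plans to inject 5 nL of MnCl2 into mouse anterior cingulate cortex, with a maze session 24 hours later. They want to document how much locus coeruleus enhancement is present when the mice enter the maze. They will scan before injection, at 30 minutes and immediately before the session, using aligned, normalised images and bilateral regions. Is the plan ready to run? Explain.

Model answer: A day passes unobserved after a brief input, and anything that rises and subsides within such a gap is underestimated. That is likely here. Remote as it is, the locus coeruleus brightens by six hours and then fades, probably as its cortical supply runs out, whereas the nearer pallidum continues to brighten.

This would mislead someone seeking the greatest enhancement or ranking projections. The group, however, wants the level at maze entry, and no earlier peak can change the correctness of that measurement.

The plan is ready. They should keep the scan immediately before the session, calculate 100 × (final intensity/30-minute intensity − 1), and report it as enhancement at 24 hours.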